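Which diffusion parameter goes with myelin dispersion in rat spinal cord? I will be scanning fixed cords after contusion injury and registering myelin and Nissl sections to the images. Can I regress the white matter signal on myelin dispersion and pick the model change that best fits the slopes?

Data like yours come from voxels where injury can alter myelin, cells and alignment together, so one metric's slope carries the others' effects. In fixed, partly lesioned macaque anterior white matter at high b-values, your approach confidently mistakes dispersion for extra-axonal signal replacing intra-axonal signal. Joint regression recovers dispersion there.

For cord, try both on identical voxels. Regress each shell's spherical mean and anisotropy on both stains' density and dispersion together, then plot the myelin dispersion slopes against the winning prediction. If the analyses disagree, take the joint answer, provided that plot matches.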